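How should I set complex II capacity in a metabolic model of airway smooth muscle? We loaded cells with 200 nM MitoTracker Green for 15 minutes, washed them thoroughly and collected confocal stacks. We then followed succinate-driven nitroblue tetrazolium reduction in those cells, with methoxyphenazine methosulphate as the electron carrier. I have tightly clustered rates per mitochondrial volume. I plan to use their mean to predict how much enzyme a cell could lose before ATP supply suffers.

Best answer: Remeasure activity in unstained sister cultures before setting that parameter. MitoTracker Green can depress succinate dehydrogenase activity despite washing and an artificial carrier, so your model would probably understate the reserve. Tight clustering cannot reveal a shared bias. Evidence is limited and no general correction exists, so estimate your bias by comparing stained with unstained rates.

For paired single-cell inputs, label with matrix-targeted GFP and confirm that activity matches unlabelled controls. Remeasure volumes too, because GFP gives higher volume densities. Treat the result as capacity under assay conditions, which differs from ongoing respiration.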